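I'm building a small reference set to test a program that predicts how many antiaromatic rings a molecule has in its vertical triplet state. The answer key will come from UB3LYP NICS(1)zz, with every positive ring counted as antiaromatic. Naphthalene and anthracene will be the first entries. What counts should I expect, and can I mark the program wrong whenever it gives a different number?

**Best answer:** Each NICS value is the sign-reversed shielding that an approximate wavefunction produces at a probe, so your counts inherit that approximation. Expect UB3LYP to give two for naphthalene and three for anthracene. Full π-space CASSCF and UHF also support two for naphthalene, but support only one for anthracene.

The difference lies in anthracene's outer rings. For these triplets, UB3LYP is about 10–30 ppm more positive than CASSCF, even with almost no spin contamination. The outer rings go from weakly antiaromatic with UB3LYP to nonaromatic with CASSCF and weakly aromatic with UHF. That spread doesn't reveal the right answer, so your key could penalize a perfectly defensible prediction.

Before counting, run UHF-GIAO on each entry with the same geometry and basis, and store both values. Accept labels whose signs clearly agree. Flag a ring as method-dependent if the signs clash or either value is near zero, and attach CASSCF as a third opinion where affordable.

Enter anthracene as one antiaromatic ring plus two method-dependent rings, and score the program only on the unflagged rings.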